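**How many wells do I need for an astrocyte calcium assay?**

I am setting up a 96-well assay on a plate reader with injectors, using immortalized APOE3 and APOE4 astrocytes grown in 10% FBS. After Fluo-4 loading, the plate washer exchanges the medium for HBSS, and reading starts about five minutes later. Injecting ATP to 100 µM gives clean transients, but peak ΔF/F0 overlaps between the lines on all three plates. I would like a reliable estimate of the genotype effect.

**Best answer:** Washing into HBSS and adding replicates is standard, but extra wells cannot recover a difference that the wash has removed. APOE4 peaks can be about 2.5 times APOE3 peaks in serum. After only 2-5 minutes without it, APOE3 cells increase calcium entry and store release enough to catch up.

Make your assay buffer HEPES-buffered, phenol-red-free DMEM with 10% FBS, pH 7.4. Wash two or three times with it after loading, leave the cells in it for 20-30 minutes, and read at 37°C. Fill the injector with ATP made in the same buffer. Subtract background from matching wells without dye, then calculate (peak F − F0)/F0, where F0 is baseline fluorescence.

Treat withdrawal as its own condition. For each line, include wells given five minutes of HBSS and others then given five minutes back in serum, staggering the exchanges to match read times. Test genotype by medium across three or more passages.

This behavior is documented in only one pair of lines, so confirm that HBSS reversibly raises your APOE3 signal alone, and try a second FBS lot.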